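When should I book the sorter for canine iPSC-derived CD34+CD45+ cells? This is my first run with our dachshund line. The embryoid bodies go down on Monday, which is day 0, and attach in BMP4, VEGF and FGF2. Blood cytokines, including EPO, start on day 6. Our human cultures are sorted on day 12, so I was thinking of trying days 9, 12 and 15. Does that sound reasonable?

Book day 7, the following Monday, and cover days 6 and 8 if you can. In this dog protocol, CD34+CD45+ cells emerge with the first round cells, right around the cytokine switch, and can be gone by day 9. Your whole range could therefore be too late. Older wells look richer, but they are filling with erythroid cells, so add wells if you need more progenitors. The timing apparently rests on one line. Confirm yours by staining daily on days 5–9 and picking the highest viable count × double-positive fraction.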